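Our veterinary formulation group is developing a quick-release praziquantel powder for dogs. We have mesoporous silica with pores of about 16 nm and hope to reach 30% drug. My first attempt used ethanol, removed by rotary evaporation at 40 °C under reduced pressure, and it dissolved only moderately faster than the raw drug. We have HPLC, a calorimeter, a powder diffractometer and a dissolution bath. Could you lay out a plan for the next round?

Raise the evaporation temperature before giving up any loading. Cool evaporation can leave crystals, probably because the solution saturates before the drug is adsorbed, and temperature can matter more than solvent choice. This rests on fenofibrate with one silica at laboratory scale, with temperature and pressure changing together, so verify it for praziquantel.

1. Confirm that ethanol dissolves your full charge, and check by HPLC that the drug survives boiling in it. If it degrades, use a lower-boiling solvent or the highest temperature it tolerates.
2. Dissolve 2.4 g of drug in 100 mL and add 5.6 g of silica.
3. Rotate at about 50 rpm with the apparatus vented, and boil at atmospheric pressure, about 78 °C, until no liquid is visible. Allow roughly half an hour. This is the step that counts most. Leave the pump off, because under vacuum the liquid boils cool even in a hot bath.
4. Now dry below 10 mbar for 30 minutes and measure residual solvent. The best drying temperature is not established.
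5. Prepare an otherwise identical batch at 40 °C under vacuum as your reference.
6. Examine both by calorimetry and X-ray diffraction. Melting near the normal melting point suggests external crystals, while lower melting may indicate confined ones. Diffraction can catch traces that calorimetry misses.
7. Measure non-sink dissolution for two hours to catch precipitation. Do this even if both powders look amorphous, since they may still release very differently.
8. Calculate f2 = 50 log10[100/√(1 + D)], where D averages the squared differences in percent released over your time points. A value below 50 indicates different profiles.
9. Settle the loading last, using the better process. Store closed vials for eight weeks at 40 °C and 75% humidity, repeat the measurements, and step down from 30% if crystals grow or release slows.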